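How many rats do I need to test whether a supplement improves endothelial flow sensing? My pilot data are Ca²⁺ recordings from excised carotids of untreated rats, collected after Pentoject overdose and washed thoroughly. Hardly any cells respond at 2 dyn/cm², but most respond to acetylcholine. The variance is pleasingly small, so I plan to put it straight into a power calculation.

That calculation would probably size your study around an artificially silent baseline. Nearly all cells should respond at that shear. Pentoject can suppress flow signalling despite washing while leaving acetylcholine responses intact, making both your mean and variance misleading.

Verify perfusion, repeat the pilot using approved CO₂ euthanasia, and calculate sample size from the new between-rat variation. If you need pentobarbital, first compare your exact product with CO₂ in a few rats, judging it by the flow response. Brands differ, and the evidence comes from only one laboratory.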